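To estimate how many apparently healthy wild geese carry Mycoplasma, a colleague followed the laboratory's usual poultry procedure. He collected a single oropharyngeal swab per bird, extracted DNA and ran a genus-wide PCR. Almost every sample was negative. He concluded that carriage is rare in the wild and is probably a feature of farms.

That conclusion does not follow from throat samples. Healthy wild geese also carry mycoplasmas, but mainly in the cloaca, where roughly three quarters may be positive compared with a few percent at the throat. He should resample, gently rotating a swab against the cloacal wall 1–2 cm inside the vent, and repeat the PCR with an inhibition control. Rates should be reported by species and site. The evidence is limited, so he should, where allowed, swab both sites in some birds and count the carriers each site alone finds.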